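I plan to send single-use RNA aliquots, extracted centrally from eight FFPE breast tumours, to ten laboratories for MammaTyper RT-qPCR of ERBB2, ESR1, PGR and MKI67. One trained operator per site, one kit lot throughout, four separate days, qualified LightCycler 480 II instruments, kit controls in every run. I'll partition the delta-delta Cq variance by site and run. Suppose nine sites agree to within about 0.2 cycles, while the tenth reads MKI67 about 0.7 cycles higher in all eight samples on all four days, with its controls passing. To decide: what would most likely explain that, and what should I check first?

Working backwards, we need something that shifts one marker equally in eight tumours, persists for four days and survives normalisation. Lot differences could matter in routine use, but they can't explain this, since everyone shares one lot. RNA damage in transit would probably vary among samples and disturb other markers, while a reference-gene error would move all four.

An instrument or reagent offset is possible, but it cancels if it affects tumours and calibrator equally. It would have to treat them differently, for example through baseline or threshold settings acting on differently shaped curves.

The step your controls see least well is the calibration itself. The positive control's value enters every delta-delta Cq, so its MKI67 reading could be 0.7 cycles off, remain within its acceptance window and shift every tumour identically.

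My leading explanation is therefore a local offset in the MKI67 calibrator measurement, from that site's control material, assay mix or analysis. First compare its raw MKI67 and reference-gene Cqs with those of the other nine sites, separately for calibrator and tumours, reanalysing the run files with identical settings. If only the calibrator is displaced, rerun with fresh control and mix. If the tumours are displaced instead, test fresh mix and exchanged RNA aliquots there and at another site.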